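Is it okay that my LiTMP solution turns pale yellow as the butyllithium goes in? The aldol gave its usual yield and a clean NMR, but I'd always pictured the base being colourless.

Yes, that's normal. LiTMP solutions in THF are commonly pale yellow, and it takes only a trace of coloured material to tint them. With your usual yield and a clean NMR, there is no reason to change anything.

Keep making it fresh and using it cold, since it slowly attacks THF as it warms. Colour is a poor guide to strength, so rely on your routine butyllithium titration for that. If a batch ever turns dark brown and conversion drops, retitrate the butyllithium and distil the amine from calcium hydride.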